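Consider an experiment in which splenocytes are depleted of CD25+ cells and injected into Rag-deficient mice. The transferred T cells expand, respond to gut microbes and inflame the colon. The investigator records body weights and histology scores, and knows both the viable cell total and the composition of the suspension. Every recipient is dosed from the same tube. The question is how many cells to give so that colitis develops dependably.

Inject N = 3 million / f cells, where f is the CD4+CD25− fraction. Each subset's dose equals N times its fraction, so N cancels from every ratio. Regulation, however, regrows after transfer when enough conventional CD4 cells accompany B cells and residual CD25−Foxp3+ cells, so N still matters. With f = 0.15, 20 million splenocytes supply a colitogenic 3 million, whereas 40 million supply a potentially protective 6 million. Purified CD4 cells lack B cells and escape this reversal. The boundary is uncertain, so compare doses locally by day 28 histology.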